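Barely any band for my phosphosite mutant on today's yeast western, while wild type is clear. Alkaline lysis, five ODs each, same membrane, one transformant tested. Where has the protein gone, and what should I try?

With only one transformant, my first suspect is the clone, although the mutation could really be destabilizing the protein. Blot three or four more independent transformants beside wild type and the original clone before interpreting it.

These are the causes I would consider, in order:

1. The clone is faulty. It may have a frameshift, a damaged tag or promoter, or an incorrect integration. If its siblings look normal, discard it. Sequence the whole ORF, promoter and tag junction, including in the source plasmid, since an error there would affect every transformant. For plasmid expression, maintain selection.
2. The protein is unstable. This becomes likeliest if all verified clones are low. Try growth at 25°C, which often helps folding mutants, and a cycloheximide chase at 100 to 250 µg/ml, sampling at 0, 15, 30, 60 and 120 minutes. Load extra mutant so you can follow its decay.
3. The lane was underloaded or extraction failed. Equal ODs don't guarantee equal protein, so check today's membrane with Ponceau or anti-Pgk1. Look at the whole lane and the well on a long exposure for fragments, smears or aggregates.
4. The antibody no longer recognizes it. This matters if the epitope spans your site, and signal loss is expected with a phosphospecific antibody. Use an antibody to a tag or another region.

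For the repeat, harvest all cultures at an OD600 of about 0.5 to 0.8. Treat with 0.1 M NaOH for five minutes, pellet, and immediately boil in sample buffer for three minutes, or use lower heat for a membrane protein. If the band stays faint, bead beat in 20% TCA and resuspend in buffer containing 8 M urea, which limits proteolysis and recovers poorly soluble protein. Include a twofold dilution series of wild type to estimate the loss, and an untagged or deletion strain to confirm that the faint band is yours.

If the reduction holds, try another substitution at the site before attributing it to phosphorylation, and remember that any phenotype could simply reflect having less protein.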